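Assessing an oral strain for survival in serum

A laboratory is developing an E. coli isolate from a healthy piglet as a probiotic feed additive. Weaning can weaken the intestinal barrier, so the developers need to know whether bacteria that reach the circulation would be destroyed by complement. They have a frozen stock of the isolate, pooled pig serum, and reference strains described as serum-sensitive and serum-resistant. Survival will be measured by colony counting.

Most workers would grow the isolate overnight in LB, add serum, and accept a steep fall in counts as reassurance. Yet serum sensitivity depends partly on how the cells were grown. The same strain can die after LB and multiply many times over after glucose minimal medium. Adding bile, excluding oxygen or letting rich broth reach stationary phase cannot be assumed to close this gap.

The isolate and both references should therefore be grown in two media. Washed starters are diluted 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. The latter receives essential supplements only, with no added iron, casamino acids or yeast extract. After 16–24 hours at 37°C, cultures are harvested at matching growth phases, washed twice in PBS, and brought to about 10⁶ CFU/mL in PBS with calcium and magnesium. Optical density is calibrated for every combination of strain and medium.

Where facilities allow, a third preparation comes from germ-free mice colonized with the isolate for five days. Fresh feces are suspended and cleared by slow centrifugation, and the bacteria are washed. They must not be cultured, since regrowth may erase their adaptation to the gut. This preparation matters most when the two media conflict.

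Each suspension is promptly mixed 1:9 with normal serum and, separately, with heat-inactivated serum from that pool. Colonies are counted at zero, one and three hours. The uncapped ratio F = CFU(t)/CFU(0) indicates killing below one, persistence near one and replication above one. The quantity log₁₀(F inactivated/F normal) estimates the effect of complement. The experiment is repeated on separate days, the references are verified in each medium, and safety is judged on the highest survival.

Fecal cells tend to resemble minimal-medium cells in serum, but this rests on few strains in mice lacking other microbes. For pigs, the resemblance needs checking with gut-derived cells.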